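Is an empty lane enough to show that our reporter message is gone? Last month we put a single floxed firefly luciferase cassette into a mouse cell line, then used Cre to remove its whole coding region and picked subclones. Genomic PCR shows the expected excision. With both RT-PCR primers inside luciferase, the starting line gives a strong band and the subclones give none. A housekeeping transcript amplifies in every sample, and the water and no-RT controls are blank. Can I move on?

Yes. The ordinary reading is right, and you can report that luciferase mRNA is undetectable in the subclones under your assay conditions.

This kind of test can mislead when the genome holds a transcribed retrocopy of the target, meaning a spliced mRNA that was reinserted elsewhere as DNA. Such a copy can keep both primer sites and survive the deletion, so a true knockout still gives a normal-sized band. That is worth checking when the target is a native mammalian gene.

Your target is a firefly sequence introduced once, last month, so the mouse genome has no inherited copies of it. Blank lanes are what you should expect, and there is no leftover band to assign. You do not need a genome search, a diagnostic digest or cloning.

Your controls cover the usual concerns. The starting line shows that the primers work, the housekeeping product shows that the cDNA is usable, and genomic PCR independently confirms excision. Present those alongside the empty lanes, state the cycle number, and carry on with the subclones.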